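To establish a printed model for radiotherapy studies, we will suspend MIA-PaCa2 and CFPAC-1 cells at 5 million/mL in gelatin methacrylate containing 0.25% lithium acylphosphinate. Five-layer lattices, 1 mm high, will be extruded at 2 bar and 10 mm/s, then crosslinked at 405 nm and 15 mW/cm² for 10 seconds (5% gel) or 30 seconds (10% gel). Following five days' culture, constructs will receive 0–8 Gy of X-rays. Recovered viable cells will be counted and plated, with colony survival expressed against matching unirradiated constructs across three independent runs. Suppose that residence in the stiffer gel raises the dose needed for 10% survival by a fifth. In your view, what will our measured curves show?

Your cells can first be lost in the nozzle and during crosslinking, and the 10% gel brings more shear and three times the light exposure. However, the doses are only 0.15 and 0.45 J/cm² at 405 nm, which is mild for this photoinitiator, and five days allows acute injury to resolve. Cells killed at this stage are also missing from the matching unirradiated constructs, and you plate by viable count. Even a twofold difference in starting viability or plating efficiency would divide out. To distort the curves, fabrication would have to select a lastingly more resistant population, which is unlikely with such brief exposures.

The next place to lose cells is recovery. The denser gel will digest more slowly and may leave more behind, but a loss that is the same at every dose cancels too. Counting only viable cells could hide radiation deaths if you waited days before harvesting. With prompt recovery, though, most lethally irradiated cells of these lines still have intact membranes, so they are counted, plated and then fail to form colonies, as the assay requires.

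Finally, clumps could reach the dish and survive better than single cells, since only one member needs to remain clonogenic. That would matter if the stiff gel consistently yielded many more aggregates, but ordinary dissociation and a look at the suspension during counting should keep it small. Keep the interval from irradiation to plating the same for both gels.

I expect your curves to show the effect at about its true size. Both will start at 1, with the 10% gel curve lying above the 5% curve and a dose ratio near 1.2 at 10% survival. For illustration, 5 Gy in the soft gel would become 6 Gy in the stiff one. Your range brackets that shift provided the soft-gel value is below about 6.7 Gy.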